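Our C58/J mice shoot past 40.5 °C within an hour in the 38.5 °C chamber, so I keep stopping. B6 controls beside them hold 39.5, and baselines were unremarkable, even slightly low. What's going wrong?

The chamber is almost certainly too hot for this strain. C58/J mice can need a setting about 5 °C lower than B6 to hold the same body temperature, and a low resting baseline doesn't predict how they respond to heat. Keep stopping at your limit.

I'd pilot two or three mice at 33.5 °C, reading every five minutes and raising the setting by 0.5 °C only once they plateau below target. Start cooling at about 40 °C to allow for overshoot. The exact setting may vary with chamber, humidity, sex and age, so check that each mouse stays in range for a full session.

Their hyperactivity and repetitive jumping and backflipping may add heat, but the cause is uncertain. If they still overshoot, film a session alongside the readings.

- If jumping precedes the rise, activity is the likely cause. Habituate them to the unheated chamber for a few days, provide familiar bedding and a shelter, and run during the light phase. Jumping that starts only once they're hot is more likely an attempt to escape.
- If they climb while quiet, they may cool themselves less well or warm faster through being smaller. Compare body weights, saliva spreading and weight lost with the B6 mice, and make sure they start well hydrated.
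- If the effect follows cage position, you have a hot spot. Check both positions with a thermometer beforehand, and verify one high reading rectally.

To compare the effects of hyperthermia, match body temperatures by using a separate setting for each strain, and report both. If they won't plateau, use feedback control or shorter exposures, matching time at target.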